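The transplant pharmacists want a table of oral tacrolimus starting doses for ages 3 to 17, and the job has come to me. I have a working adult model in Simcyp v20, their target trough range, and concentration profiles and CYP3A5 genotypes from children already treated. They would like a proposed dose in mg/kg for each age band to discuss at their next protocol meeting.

The natural first move is to pick a liver ontogeny, keep the defaults and adjust doses until simulated troughs reach the target. But that choice also sets the gut. Salem arrives with maturing intestinal CYP3A4, and Upreti arrives with no intestinal age dependence. Only about a fifth of absorbed tacrolimus escapes the gut wall, so understating activity there could roughly double predicted exposure. I might then propose half the dose a child needs.

I therefore need to settle the gut setting before calculating doses.

1. I will note which intestinal values appear under each liver profile.
2. I will overwrite them to make six models, pairing each liver with a maturing gut, a flat gut and a gut carrying the hepatic Upreti parameters. CYP3A5 ontogeny stays unchanged.
3. I will inspect both organs' abundances, gut escape and clearance across ages, making sure that added enzyme lowers AUC.
4. I will obtain FE = predicted/observed for AUC, Cmax and trough, using the observed peak time where sampling is sparse. Then 10^mean(log10 FE) gives bias, and 10^mean(|log10 FE|) gives overall error, which should be at most 2 and preferably at most 1.25.
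5. I will fit FE against age and favour low error with a nearly level line, since any drift would distort the age bands. If the preferred liver varies with the gut, I will say that liver maturation is undetermined and show doses from each plausible model.
6. Only then will I simulate the doses that reach the target, for the pharmacists to review.

Upreti in both organs is a promising candidate, but the evidence is slight, varies between labs and does not cover genetically high metabolisers. I must check our CYP3A5 expressers separately. It can also predict AUC well while putting troughs about a fifth too low, which would push my doses too high. Trough bias will go beside the table.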